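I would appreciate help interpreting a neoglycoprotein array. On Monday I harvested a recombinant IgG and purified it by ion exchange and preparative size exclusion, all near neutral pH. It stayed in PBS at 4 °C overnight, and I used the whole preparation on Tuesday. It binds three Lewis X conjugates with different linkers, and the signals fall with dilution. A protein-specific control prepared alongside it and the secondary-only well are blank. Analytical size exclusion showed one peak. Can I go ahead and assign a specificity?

The standard reading takes a clean chromatogram and a selective pattern as evidence of real binding, and its weakness is that damaged IgG can produce both. That happens when antibody is frozen without a stabilizer such as 0.2 M trehalose or 1% BSA, or is exposed to strong acid during elution. Your preparation went from neutral purification to the slide after one night in the refrigerator. It met neither stress, so the standard reading is appropriate. You have no reason to repeat the run with a stabilizer.

Proceed with the ordinary analysis.

1. Inspect the scan. Exclude spots spoiled by dust, scratches or poor printing, and note any that saturate the detector.

2. Subtract local background from each spot's median intensity. Average the replicate spots and check that they agree.

3. Compare each component with the secondary-only well and the control antibody. Both are blank, so neither the detection reagent nor general IgG stickiness explains your hits.

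4. Plot signal against antibody concentration for every positive component. Rank them at a concentration below saturation, and describe any fitted affinity as apparent, since IgG can bind the surface with both arms.

5. Compare the positive structures with their closest negative relatives on the slide. Recognition across three linkers supports binding to the sugar itself. Results for Lewis A, Lewis Y and sialyl Lewis X, if they are printed, will show how narrow that recognition is.

6. Confirm the assignment independently when you next make antibody, for example by flow cytometry on cells with and without Lewis X.

7. Report the concentrations, buffer, purification route and overnight storage together with the profile.

You can describe the antibody now as binding Lewis X among the glycans tested. The confirmation will tell you whether it also recognizes that structure as cells present it.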